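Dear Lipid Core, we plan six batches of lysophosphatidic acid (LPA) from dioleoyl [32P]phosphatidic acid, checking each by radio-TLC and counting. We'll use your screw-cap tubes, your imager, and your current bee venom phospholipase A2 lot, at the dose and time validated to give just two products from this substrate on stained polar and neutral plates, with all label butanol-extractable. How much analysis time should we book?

Following a digest by its label alone can hide any product that sheds that label, which would mean booking extra work. Some commercial bee venom enzyme does turn LPA into unlabelled monoglyceride, probably through contaminating phosphatase, so that a clean radioactive spot overstates yield and purity.

That requires appreciable phosphate removal by your lot under your conditions, however, and the validation covers exactly those. Monoglyceride would be a third product on the stained plates, and free phosphate would stay behind in the water. With both negligible, your routine analysis is enough.

Book one imaging session and one counting session, and run all six batches on one plate. Once the starting lipid is gone, divide recovered LPA counts by its decay-corrected specific activity, and label the extracts as LPA plus oleic acid.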